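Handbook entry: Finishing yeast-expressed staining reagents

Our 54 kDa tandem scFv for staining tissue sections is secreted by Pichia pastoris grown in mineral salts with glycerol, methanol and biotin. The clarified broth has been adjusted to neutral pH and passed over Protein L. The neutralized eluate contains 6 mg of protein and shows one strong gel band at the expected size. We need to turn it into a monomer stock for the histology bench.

Proceed directly to size exclusion. Extra cleanup matters when the feed contains bovine serum or plasma, which can leave IgG, albumin complexes and kappa chains in a Protein L eluate. This yeast medium contains no animal protein, so a Protein G pass would have no IgG to remove.

1. Exchange the eluate into PBS at pH 7.2, concentrate it and centrifuge it. A small, clear load improves resolution and protects the column.
2. Fractionate on Superdex 200, because affinity capture collects aggregates and dimers along with monomer.
3. Run reduced and nonreduced samples of the fractions on a gel. Yeast proteases can clip linkers, and a nicked molecule may still elute with intact protein.
4. Verify the main band by blot, since size alone does not establish identity.
5. Combine the intact monomer fractions and discard the dimer shoulder, so that staining is consistent between batches.
6. Record the yield and freeze small aliquots to avoid repeated thawing.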